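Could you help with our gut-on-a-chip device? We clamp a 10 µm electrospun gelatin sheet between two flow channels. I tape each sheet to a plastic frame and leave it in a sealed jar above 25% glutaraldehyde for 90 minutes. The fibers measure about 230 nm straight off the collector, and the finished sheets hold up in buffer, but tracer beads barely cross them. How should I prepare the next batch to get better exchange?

Low permeability like this can arise when the jar's humidity merges gelatin fibers, which a frame cannot prevent. Spin about 175 µm of polyvinylpyrrolidone (PVP) fibers first, add your gelatin on top, and give both the same vapor treatment together in the hood. The PVP turns to film, apparently drawing off moisture, while the gelatin network stays open. Clamp the stack into the chip dry, then dissolve the PVP, quench, and rinse. This is lightly tested, so compare backed and bare sheets by electron microscopy.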